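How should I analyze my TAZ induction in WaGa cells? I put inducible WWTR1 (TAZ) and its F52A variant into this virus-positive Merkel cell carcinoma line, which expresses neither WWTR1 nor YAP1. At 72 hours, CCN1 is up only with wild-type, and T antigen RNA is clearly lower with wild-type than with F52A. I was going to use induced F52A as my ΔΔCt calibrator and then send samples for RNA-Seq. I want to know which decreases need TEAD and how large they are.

You need a third line, with inducible GFP in the same backbone, before you sequence anything. Your CCN1 result shows that F52A fails to activate a TEAD target. The protein still has its other interaction domains, and it can increase T antigen expression. Redirection to other partners is one possible explanation, but the cause is unknown. Calibrating to F52A counts any such increase as repression by wild-type. A true halving set against a hypothetical doubling would read as a fourfold drop.

Grow induced and uninduced cultures of all three lines, using your pilot variance to choose enough replicates to detect a twofold change. Keep the 72-hour RNA harvest. Around day 6, dissociate the cells enzymatically and measure large T protein, viability and EdU incorporation. Expect milder growth suppression than YAP1 would give. Repeat the CCN1 check too.

For each line, calculate L = ΔCt(uninduced) − ΔCt(induced), where ΔCt is target minus reference. With efficient primers, this equals log2(induced/uninduced). Then report these two quantities, each with a two-sided test:

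W = L(wild-type) − L(GFP)

M = L(F52A) − L(GFP)

If W is negative and M is zero or positive, you have support for TEAD-dependent repression, and W gives its size. A positive M additionally means that F52A is active. If both shift similarly, suspect overexpression stress or a TEAD-independent route. Make sure protein and RNA agree.

For sequencing, contrast each construct with GFP, using cutoffs such as twofold and adjusted P ≤ 0.05. Remove a wild-type hit only when F52A changes it in the same direction. Removing every gene found on both lists can throw out real targets.

Avoid claiming direct repression, especially as the viral control region lacks a consensus TEAD motif. Also, the evidence for the F52A rise comes from a single cell line, so anticipate that direction but let your own measurements decide.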